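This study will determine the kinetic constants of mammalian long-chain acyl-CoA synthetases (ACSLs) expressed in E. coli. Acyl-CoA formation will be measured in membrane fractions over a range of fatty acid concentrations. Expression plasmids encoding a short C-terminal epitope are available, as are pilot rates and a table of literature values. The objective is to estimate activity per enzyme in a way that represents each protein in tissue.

**Primary constructs.** Estimates will come from full-length proteins ending at their native last residue, each prepared with an N-terminal hexahistidine tag and without any tag. The existing plasmids will serve only as comparators. A C-terminal tag can cost ACSL6 roughly nine-tenths of its activity relative to an N-terminal tag, yet the remainder can pass ordinary checks of linearity and saturation.

**Measurement.** Each construct and the empty vector will be expressed separately. Versions of each ACSL will be quantified with the same antibody against the enzyme, including monomer and dimer. Assays will use about 0.1 mM Triton X-100, ATP optimized within 1–20 mM, and less than 20% conversion.

**Estimation.** Vmax and Km will be fitted to specific activity, defined as (sample rate − empty-vector rate) / ACSL amount. Untagged values will prevail wherever constructs disagree.

**Interpretation.** Literature values will be classified by tag position, and those from C-terminal fusions will not be presumed native. Because findings differ among laboratories and may depend on the tag and enzyme, the analyst will check the effect for each ACSL and apply no fixed correction.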